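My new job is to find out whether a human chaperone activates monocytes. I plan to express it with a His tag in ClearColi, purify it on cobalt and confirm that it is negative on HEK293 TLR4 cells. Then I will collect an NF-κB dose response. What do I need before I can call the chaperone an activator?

My curve will come from the chaperone and whatever accompanies it. TLR4-negative ClearColi protein strongly activates THP-1 reporters carrying added TLR4, MD2 and CD14, and polymyxin B resin cuts that sharply. That's known for one protein and one clone, so I'll check mine.

I need those engineered cells, because the parent barely notices this background, although synthetic TLR2 ligands stimulate it well. I'll compare resin-treated and untreated chaperone at identical concentrations so losses can't fool me. If activity survives, I'll avoid the bacterial background by testing chaperone from mammalian cells before making any claim.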